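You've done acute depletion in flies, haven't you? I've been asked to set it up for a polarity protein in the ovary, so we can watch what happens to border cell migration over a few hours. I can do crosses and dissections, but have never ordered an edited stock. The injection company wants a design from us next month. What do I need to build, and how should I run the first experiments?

I haven't done bench work myself, but I'd use the auxin-inducible degron, preferably AID2, which lets you add ligand to cultured egg chambers as you image. You need your gene endogenously tagged with mini-AID and a short epitope such as HA, a UAS-OsTIR1(F74G) transgene, and a driver. Check stock centres and other labs for TIR1 flies before ordering an insertion. Use slbo-GAL4 for migrating border cells, or c306-GAL4 for earlier expression that includes polar cells.

Add GFP only if you need to see the protein itself live or want the fallback below. Its bulk can weaken some proteins, so controls already migrate poorly and depletion seems to do little. This is hard to predict, so if you want GFP, order both versions.

Give the company the tag position, a flexible linker and the isoforms to cover, and ask for two guides cutting nearby, roughly 1 kb homology arms and a scarlessly removable 3xP3-DsRed marker. Have them sequence the injection strain and make the donor resistant to recutting. Copy a tag position known to work if possible, since many polarity proteins need a free terminus, such as the PDZ-binding end of Crumbs. Allow three to four months plus crosses, and plan chromosomes now, because the tag must be homozygous or over a null.

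When the flies arrive, remove the marker, sequence the insertion, and check fertility, localisation and migration without ligand, both with and without TIR1. Compare migration with untagged flies in your live assay, since even a small tag can impair it in fertile flies. Either version is fine if it matches them. Include a red actin or membrane marker so you can follow the cluster.

Yeast young females for one to two days, then dissect stage 9 chambers into Schneider's medium with 15% serum and 0.2 mg/mL insulin, at about pH 6.95. Get untreated chambers migrating reliably for four to six hours first, which you can practise while waiting. Then try 1 and 10 µM 5-Ph-IAA, timing loss by staining for HA in chambers fixed at intervals, or by imaging GFP every 15 minutes. Add ligand before detachment or mid-migration to separate the two requirements, and compare the fraction migrating, speed and cluster cohesion with vehicle and ligand-treated controls lacking TIR1.

If loss is too slow, feed ligand before dissection. A GFP allele also works with deGradFP under GAL80ts control as a fallback, although that is too slow for depletion within one movie.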